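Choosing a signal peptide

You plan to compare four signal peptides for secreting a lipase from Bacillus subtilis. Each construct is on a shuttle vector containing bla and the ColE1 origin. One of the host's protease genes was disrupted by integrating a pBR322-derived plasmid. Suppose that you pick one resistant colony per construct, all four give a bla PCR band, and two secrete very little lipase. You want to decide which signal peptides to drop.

Most people would first discard the two weak performers, taking the bands as proof that all four clones carry their plasmids.

**1. Why is that decision premature?**

A host built by plasmid integration can keep E. coli vector DNA around its chromosomal marker. If bla is there, untransformed cells give the same band. B. subtilis also recombines homologous DNA, so a vector with shared sequence may produce resistant clones without free plasmid. How often that happens is not established. Low activity could reflect integration, but it could instead reflect the signal peptide or folding, and these data cannot separate the explanations.

**2. How do you establish what each clone carries?**

Read the host's construction history, especially around its markers, and compare it with the vector map. Run the screening primers on untransformed cells and replace any pair that gives a band. Lipase-specific primers will show that the gene is present, though not where it resides.

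If host and vector share sequence, grow several transformants per construct. Incubate the cells in resuspension buffer with 1 mg/ml lysozyme for 30 minutes at 37 °C, then complete a miniprep. Run each preparation uncut and digested beside the corresponding original plasmid. Look for free plasmid and every expected fragment. This is the check on which the comparison depends, and it takes a day or two. It does not exclude an additional integrated copy.

**3. How should the outcome guide your choice?**

If many clones lack or lose the plasmid, first try a host without known vector remnants, such as KO7A, although a better yield is not assured. If verified, productive clones are available, stay with the present host. In either case, repeat the lipase assay on several clones with confirmed plasmid, and drop a signal peptide only if it still performs poorly in those.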